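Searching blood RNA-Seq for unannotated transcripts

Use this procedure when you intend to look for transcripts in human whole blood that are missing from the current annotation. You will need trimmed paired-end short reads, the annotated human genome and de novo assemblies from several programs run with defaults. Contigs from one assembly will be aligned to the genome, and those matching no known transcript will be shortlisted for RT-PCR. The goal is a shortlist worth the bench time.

The shortlist depends on the assembly, so do not simply search the top scorer. RSEM-EVAL ranks complete assemblies high even if they are full of duplicates, and TransRate ranks lean ones high even if their transcripts are in pieces. For model animals, humans included, the two orders are close to opposite on average. Whichever score you adopted would largely dictate what you could find.

1. Compute both scores from one read set, with a shared minimum contig length such as 200 bases. This keeps the candidates comparable.

2. Locate each leader in the other ranking. A low position means the conflict applies here. Check every dataset, because labs get differing results and the scores sometimes coincide.

3. Use rnaQUAST to count known genes that a single contig covers almost end to end. Give this close attention, since coverage added up across contigs makes a shattered transcript look recovered.

4. Read rnaQUAST's misassembly counts. Neither score protects against false joins, which can pass for new transcripts.

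5. Compare duplicated BUSCOs (conserved, normally single-copy genes) and TransRate's fraction of uncovered bases to assess redundancy. Set no fixed limit, because real isoforms and paralogs add to duplication. Do not substitute BUSCO completeness, which includes duplicated genes.

6. If the scores share a leader, either serves. Otherwise, try the candidate with least redundancy among those with the highest full-length recovery, since the search calls for whole transcripts without needless repeats.

7. If you try clustering, keep the original and repeat steps 3 and 5 on the clustered copy. Judge it by those results, because RSEM-EVAL can worsen even when duplication falls, completeness holds and TransRate improves.

8. Record both scores alongside the recovery and redundancy figures so that others can follow your choice. Then build the shortlist from the assembly those figures support.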